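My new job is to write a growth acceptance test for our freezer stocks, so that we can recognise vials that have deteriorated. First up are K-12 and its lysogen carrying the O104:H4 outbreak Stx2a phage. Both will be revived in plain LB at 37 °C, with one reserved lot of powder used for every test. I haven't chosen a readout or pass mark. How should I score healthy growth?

Variation between broth batches would be the obvious concern, but the reserved lot removes it. What gives me pause is judging health by abundance in cells that house a potential killer. Such a resident can stay quiet while its host multiplies and become active afterwards, so a sound culture may dwindle. If I demanded a parent-like overnight OD, the prophage could have me discarding good vials as metabolically feeble.

This lysogen is known to be capable of matching its parent's exponential rate in LB, then dropping in early stationary phase to some 10-30% of the parent's final reading. Unprompted induction is the probable reason. Other Stx2a stocks will need their own baselines, given that 933W lysogens can shed no detectable phage when uninduced.

I'll score lag and doubling time, with limits set from full 24-hour pilot curves of trusted vials. In those pilots I'll also compare phage copies per chromosome by qPCR between exponential starter and final whole culture, repeating this if we ever change medium. If a late fall comes with a big copy increase, I'll list it as expected for the strain and leave final OD out of the pass mark.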